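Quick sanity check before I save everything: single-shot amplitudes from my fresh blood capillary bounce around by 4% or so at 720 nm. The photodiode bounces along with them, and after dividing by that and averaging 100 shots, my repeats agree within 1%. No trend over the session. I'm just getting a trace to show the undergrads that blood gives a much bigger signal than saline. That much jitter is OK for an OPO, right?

Yes, 4% shot-to-shot jitter is normal for an OPO. The photodiode moving with the signal shows that it is mostly pulse energy variation, and dividing it out is the right correction. With repeats within 1% and no drift, you have more than enough precision for the demonstration, so go ahead and save.

For the undergrads, plot blood and saline on the same vertical scale, taken at the same gain and pulse energy, so autoscaling doesn't make the saline noise look like a large signal.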